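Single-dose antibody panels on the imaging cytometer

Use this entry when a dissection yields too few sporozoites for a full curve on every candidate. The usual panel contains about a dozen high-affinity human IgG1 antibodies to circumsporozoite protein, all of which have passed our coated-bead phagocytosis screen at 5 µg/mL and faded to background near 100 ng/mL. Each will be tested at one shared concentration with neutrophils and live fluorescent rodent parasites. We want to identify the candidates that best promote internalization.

The customary choice is a dose at which every candidate worked on beads, but that is probably far too high for live parasites. Potent antibodies can produce robust sporozoite uptake around 5 ng/mL despite being inactive on beads at that level. At 5 µg/mL, candidates may look alike, and direct killing can distort the comparison.

1. **Spend the first parasites on one low-dose pilot.** Titrate a representative antibody in fivefold steps from 125 to 0.04 ng/mL. This places nearly all the wells below the bead floor, where the useful screening dose is likely to lie.

2. **Use one procedure for pilot and panel.** Mix roughly 10,000 sporozoites with antibody and hold at 37°C for 25 minutes. Centrifuge with 10,000 neutrophils, incubate for a further 25 minutes, and score internalization. Handling can affect sensitivity, so it must match.

3. **Select a dose on the slope.** Expect low ng/mL values, but verify this, since the evidence is sparse and no general midpoint is established. Uniformly high uptake calls for further dilution. Uptake still rising at the top calls for higher doses with viability monitoring. Refine around the midpoint, then test the panel there.

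4. **Give each candidate an equal supply.** Fix volume and parasite number to keep depletion comparable. Available IgG per parasite is approximately 4 × 10⁶ × dose (ng/mL) × volume (µL) ÷ number of parasites. Thus 5 ng/mL in 30 µL provides about 60,000 molecules each.

5. **Do not mix midgut and salivary gland preparations.** The tendency toward greater uptake of midgut parasites could flatter a candidate.

6. **Confirm what the signal means.** Run antibody-free and Fc-silent controls, which should agree. If parasites remain, check coating with anti-human IgG and top-dose survival without neutrophils.

7. **Titrate the finalists.** Beads can help identify the leader, but neither beads nor a single live dose reliably separates close competitors.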